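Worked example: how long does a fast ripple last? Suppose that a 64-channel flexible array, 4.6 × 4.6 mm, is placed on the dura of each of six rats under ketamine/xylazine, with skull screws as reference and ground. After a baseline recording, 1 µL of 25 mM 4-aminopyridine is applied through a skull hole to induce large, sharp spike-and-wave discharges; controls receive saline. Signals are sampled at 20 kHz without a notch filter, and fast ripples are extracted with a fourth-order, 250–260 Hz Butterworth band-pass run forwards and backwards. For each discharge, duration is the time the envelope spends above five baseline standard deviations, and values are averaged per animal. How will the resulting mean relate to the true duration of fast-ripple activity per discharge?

The measured envelope reflects both the signal and the filter, so the first step is to compare their timescales. Fast ripples typically last from several milliseconds to a few tens of milliseconds. A 250–260 Hz filter has a bandwidth of 10 Hz, so its response lasts roughly the reciprocal, 100 ms, with weaker tails beyond that. Running it forwards and backwards removes phase delay but spreads the response to both sides of the event. A 20 ms burst therefore emerges as an oscillation several times longer, and sampling at 20 kHz does nothing to prevent this.

The spikes add a second problem. A sharp transient contains energy near 255 Hz and makes this filter ring even when no ripple is present. That energy need only exceed five standard deviations of a quiet, narrow-band baseline, which is quite plausible for large 4-aminopyridine discharges. Larger spikes keep the ringing above threshold for longer, so apparent duration partly measures amplitude and sharpness. Saline controls lack these spikes and cannot expose the artefact, and averaging preserves it.

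There is also an opposing error, because fast ripples span roughly 250–500 Hz and most of that range is rejected. Genuine bursts can be missed, but this does not reliably offset the stretching of detected events.

The mean will most likely overestimate the true duration severalfold, giving roughly 100 to a few hundred milliseconds per detected event, and it could do so even if the true duration were zero. It mainly describes filter ringing and cannot be corrected by subtracting a constant. The raw recordings should be reanalysed with a broad band, such as 250–500 Hz, accepting only events with several oscillatory cycles visible in the unfiltered trace and a spectral peak distinct from the spike's broadband energy. Passing ripple-free spikes and synthetic bursts of known length through that analysis will show the remaining bias.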